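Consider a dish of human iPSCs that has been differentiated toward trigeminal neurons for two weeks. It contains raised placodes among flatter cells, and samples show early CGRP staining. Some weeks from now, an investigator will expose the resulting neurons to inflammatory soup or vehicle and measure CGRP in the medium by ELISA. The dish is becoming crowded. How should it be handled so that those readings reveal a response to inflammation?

Work backward from the reading. Approximately, released CGRP equals the number of neurons, times the fraction that are peptidergic, times the release per peptidergic neuron.

The fraction matters most, because it can range from nearly all to almost none. Early staining does not fix it. It appears to depend on an unidentified signal from the flat cells, and placodes separated from them lose CGRP. Picking for purity therefore drives the whole product toward zero. It follows that the flat cells must come along, and that sorting or antimitotics need testing before use.

Release per neuron must also rise with soup. Rat astrocytes restore only CGRP expression and basal secretion to picked placodes, so they cannot substitute.

Finally, the neurons must last for weeks. An undisturbed dish overgrows, so it needs passaging under conditions that limit apoptosis, which Matrigel and forskolin together provide.

These requirements give the procedure. Prepare Matrigel-coated plates. Near day 15, release all the cells with Accutase, timing digestion by microscopy, and separate them gently into single cells. Take them up in medium with N2, vitamin A-free B27, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Distribute 200,000 total cells per cm² and culture to at least day 55.

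The reasoning rests on sparse evidence, so verify the outcome. A CGRP and neuronal co-stain should label most neurons, and 10 µM capsaicin should activate about half. Then calculate fold release as CGRP after 24 hours of soup divided by CGRP after 24 hours of vehicle. In comparable wells, neuron number and fraction cancel, leaving a stimulation effect of around three- to fivefold. Forskolin also drives release, so it must be equal in both. Use 80 mM KCl for four hours to demonstrate secretion, and 10 µM sumatriptan, from one hour before stimulation through its end, to demonstrate suppression.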